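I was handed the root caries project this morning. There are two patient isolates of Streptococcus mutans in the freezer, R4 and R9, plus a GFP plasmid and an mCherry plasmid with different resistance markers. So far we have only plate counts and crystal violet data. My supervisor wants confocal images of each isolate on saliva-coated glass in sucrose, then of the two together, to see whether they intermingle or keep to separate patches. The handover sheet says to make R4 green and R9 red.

I should put each plasmid into each isolate and image the four strains separately before settling on colors. An mCherry construct can turn one isolate's lawn into aggregates while doing nothing visible to another. If I followed the sheet and saw red patches, I couldn't tell whether R9 or its plasmid was responsible. More counts or crystal violet won't help, since equal amounts of biofilm can be arranged very differently.

I'll include both unlabeled parents, use a far-red counterstain throughout, and take five stacks per sample in three independent runs. Any strain whose coverage, aggregate size or thickness consistently departs from its parent's by more than replicate scatter is out. GFP gets no free pass. The evidence for this effect is slim, and my markers differ too, so I couldn't blame a failure on the protein itself.

If only red R9 fails, I'll mix red R4 with green R9. If everything passes, I'll grow both pairings, and if no pair survives, I'll change vectors. Each mixture then gets compared with those same strains grown alone.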